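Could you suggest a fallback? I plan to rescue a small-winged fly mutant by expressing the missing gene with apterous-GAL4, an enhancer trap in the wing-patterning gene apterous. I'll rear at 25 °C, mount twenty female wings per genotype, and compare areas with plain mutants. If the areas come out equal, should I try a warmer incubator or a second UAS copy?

Before either, consider that your comparison adds an expression tool and its product in a single step. Equal totals cannot tell you what each contributed. Biochemists meet this when delivery particles give light in an assay for tagged cargo even without the tag, so only untagged particles provide a true zero.

Your zero should include the driver, which sits in a gene that wings need. There is a precedent: one copy of repo-GAL4, a lethal insertion in repo, stretches the already long nerve cord of GlcAT-P mutants by nearly half, probably by reducing repo function. It's only a suspicion for your mutant, but the driver could be shrinking wings while the transgene enlarges them, and you would be troubleshooting a construct that works.

Next, measure mutants with one copy of the same driver chromosome and no UAS construct, reared beside the other groups. Hidden rescue should appear as larger wings in your rescue flies than in these. Raise expression only if that comparison also shows little gain.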